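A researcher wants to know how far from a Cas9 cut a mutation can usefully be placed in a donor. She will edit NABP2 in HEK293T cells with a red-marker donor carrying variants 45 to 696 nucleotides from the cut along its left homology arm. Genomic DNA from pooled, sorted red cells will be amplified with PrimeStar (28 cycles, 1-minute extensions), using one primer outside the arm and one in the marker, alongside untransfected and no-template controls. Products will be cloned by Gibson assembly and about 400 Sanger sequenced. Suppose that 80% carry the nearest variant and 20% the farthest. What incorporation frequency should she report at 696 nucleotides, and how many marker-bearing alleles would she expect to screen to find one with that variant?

The clone counts stand in for marker-bearing alleles, so what matters is whether amplification changes the proportion carrying each variant. The outside primer and marker primer together select targeted insertions, and amplicons differing by a few substitutions should amplify and clone about equally well.

Incomplete products could nevertheless prime on other templates and form chimeras, which neither negative control would reveal. Among marker-bearing amplicons, however, such switching reshuffles variants without favouring either base. A molecule can gain or lose the distant variant, and the expected frequency at that position stays the same. Chimeras could distort which variants appear together, and hence the inferred conversion tracts, but the question concerns a single position.

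That cancellation would not hold for switching involving unedited alleles, which supply only wild-type sequence, or leftover donor, which supplies every variant. These templates each bind only one primer, however, so they are copied linearly while true junctions multiply exponentially. Switching is commonest in late cycles, when true amplicons vastly outnumber both. One minute is also adequate for PrimeStar to complete a product of roughly a kilobase, limiting unfinished strands. To turn a true 10% into 20%, about one final molecule in nine would have to descend from a donor-derived artefact. That is unlikely in sorted cells with genuine insertions unless donor carryover is very heavy, and the fall from 80% to 20% fits ordinary distance-dependent incorporation.

She should report about 20% incorporation at 696 nucleotides among marker-bearing alleles, with a 95% sampling interval of roughly 16% to 24%. There is no reason to divide by the 80% at the nearest site. She would expect to screen five marker-bearing alleles on average to find one with the distant variant, or 14 for a 95% chance of finding at least one.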